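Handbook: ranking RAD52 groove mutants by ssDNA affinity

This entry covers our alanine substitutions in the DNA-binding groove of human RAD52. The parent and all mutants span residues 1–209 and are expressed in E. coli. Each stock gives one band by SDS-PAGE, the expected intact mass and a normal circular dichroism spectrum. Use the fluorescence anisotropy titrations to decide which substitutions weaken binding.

1. Check the construct boundaries, because they determine whether stocks can be compared directly. Full-length RAD52 can contain open and closed rings that match by gel, mass and circular dichroism. Closed rings can bind ssDNA roughly tenfold more weakly, lack RPA stimulation and become more common after C-terminal deletions. Labs differ on whether both forms occur, so longer constructs need checking by cation exchange and electron microscopy before matching forms are compared. Every protein here is the isolated N-terminal domain, which gives only closed rings. Use the stocks as they are.

2. Measure each concentration by absorbance at 280 nm, because concentration errors carry into the fitted Kd.

3. Keep the probe, buffer and temperature constant, since each affects affinity. Keep the probe below Kd where possible, so that the curve reflects affinity.

4. Fit replicate titrations with one binding model, allowing for protein depletion where needed, so that the values are comparable.

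5. Report each Kd relative to the parent, with its uncertainty. The ring forms already match, so attribute a reproducible loss to the substitution.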